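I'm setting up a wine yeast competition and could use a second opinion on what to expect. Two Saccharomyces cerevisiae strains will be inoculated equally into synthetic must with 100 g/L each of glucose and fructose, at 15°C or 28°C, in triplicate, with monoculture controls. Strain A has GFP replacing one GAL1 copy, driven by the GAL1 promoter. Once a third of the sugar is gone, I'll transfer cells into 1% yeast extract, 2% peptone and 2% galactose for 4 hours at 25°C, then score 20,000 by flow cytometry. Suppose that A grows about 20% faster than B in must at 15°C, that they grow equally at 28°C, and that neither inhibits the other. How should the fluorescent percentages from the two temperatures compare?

Glucose keeps GFP switched off in the must, and the galactose step then reveals which cells are strain A. By the time a third of the sugar is gone, most population growth will have occurred, roughly five to seven doublings from a typical inoculum. A 20% advantage gives A about one extra doubling or slightly more at 15°C, for a ratio of roughly 2–2.5 to 1. At 28°C the ratio stays at 1 to 1.

Could growth during induction distort this? Cells coming from high glucose lag while they switch to galactose, so four hours at 25°C allows roughly one division at most. Only the difference between the strains would shift the ratio, and that should be a small fraction of a doubling. Both sets of samples also receive the same treatment, so it should neither create nor erase a gap this large.

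Expect a clearly higher fluorescent percentage from 15°C, roughly 65–70%, against about 50% from 28°C. Scoring 20,000 cells will resolve that difference easily.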